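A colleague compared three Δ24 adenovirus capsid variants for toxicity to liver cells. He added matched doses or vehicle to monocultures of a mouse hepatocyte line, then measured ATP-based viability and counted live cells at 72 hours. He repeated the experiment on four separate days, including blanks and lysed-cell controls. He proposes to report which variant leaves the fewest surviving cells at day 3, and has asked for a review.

A lone 72-hour measurement is a concern when these vectors are injected intravenously into mice. There, capsids can kill Kupffer cells, and the associated serum enzyme rise may clear before injury linked to viral expression develops. Such work needs bleeds near 12 hours and at 48–72 hours, with a pilot to check timing because laboratories report differing courses.

His wells contain a hepatocyte line alone. There are no Kupffer cells to die, and his readout does not depend on an enzyme that the circulation removes. Counting survivors on day 3 directly answers the question he asked, so the design can stand.

He should subtract the blanks, confirm that the ATP signal lies within the linear range and average technical wells within each run. He can then compare treatments by ANOVA with run as a block, followed by Tukey's test, and display viability as a percentage of vehicle. Agreement with the live counts will help exclude a purely metabolic effect. The result should be reported as day 3 survival in this cell line.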